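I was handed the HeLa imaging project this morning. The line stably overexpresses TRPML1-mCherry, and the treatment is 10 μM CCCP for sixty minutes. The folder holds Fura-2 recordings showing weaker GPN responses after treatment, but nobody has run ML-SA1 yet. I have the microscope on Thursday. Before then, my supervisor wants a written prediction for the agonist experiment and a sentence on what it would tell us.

I should predict a bigger ML-SA1 peak and pick a dose low enough to reveal it. Less stored calcium makes a smaller peak tempting, but ROS from stressed mitochondria persistently sensitize TRPML1. The same extra opening that bleeds the store can speed agonist-driven release enough to overcome the shortfall. Our high expression doesn't cancel that.

I'll use separate coverslips for each probe in calcium-free buffer, subtract baselines and calculate CCCP over vehicle. If GPN lands under one and ML-SA1 over one, I'll report probable tonic activation, noting that the leak is inferred.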